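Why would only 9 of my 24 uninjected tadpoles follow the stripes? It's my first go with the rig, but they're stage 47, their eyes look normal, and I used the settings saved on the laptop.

My first suspect is the saved settings, which may be someone's hardest test. Try full contrast, broad stripes (about eight black and white pairs per circle) and roughly 5 rpm. Centre the dish, use about 1 cm of medium at 20 to 22°C, shade it and allow five minutes to settle.

Then watch the failures. If they swim but ignore reversals, keep adjusting speed and stripe width, and check for glare. If they hover, they may be recently fed or unsettled. Full tadpoles often swim too little to score, so try about 24 hours in clean medium without food, and transfer gently.

Even healthy batches don't all follow, and stage 47 is on the young side. If nothing helps, retry at stage 48 to 49, ideally with the rig's usual user scoring alongside you.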